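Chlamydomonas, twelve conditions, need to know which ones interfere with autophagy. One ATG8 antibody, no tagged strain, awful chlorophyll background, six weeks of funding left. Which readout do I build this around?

Build it around an ATG8 western blot, which sidesteps chlorophyll fluorescence if you use chemiluminescence. Run 20 to 30 µg protein on 15% gels, adding 6 M urea if the faster, lipidated band won't resolve.

Spend week one establishing induction with 500 nM rapamycin, sampling at 4, 8 and 16 hours. Then screen all twelve conditions with and without rapamycin in three independent log-phase cultures. Normalize to total protein, and put one pooled positive sample on every gel.

Keep the last two weeks for retesting hits with and without 100 nM concanamycin A, since extra ATG8 can mean induction or blocked degradation. A further rise indicates ongoing flux, while high, unchanged levels suggest a late block. If lipidation stays unclear, use concanamycin-dependent accumulation of total ATG8.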